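Two parasites can share a lizard's blood while only one appears in the sequence trace. The PCR primers, although designed for Hepatozoon, preferentially copy its relative Schellackia, so the animal is wrongly recorded as free of Hepatozoon.

Synthetic DNA libraries suffer disappearances too. An evenly mixed pool can emerge from cloning in bacteria with many designs rare or missing, for reasons still unresolved. In both cases, the final inventory reflects what got through the procedure as well as what went in.

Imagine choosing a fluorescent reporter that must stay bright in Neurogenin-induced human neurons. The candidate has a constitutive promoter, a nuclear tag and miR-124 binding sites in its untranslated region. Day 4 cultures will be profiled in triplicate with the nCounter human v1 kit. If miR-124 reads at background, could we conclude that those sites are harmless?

That would be inferring absence after a single selective step, where poor recovery and real scarcity look alike. The panel occupies the position of the PCR or cloning, and miR-124 could be the member that fails to get through. We might then approve a reporter that the neurons silence.

The analogy only raises the doubt, but this kit is known to be capable of missing miR-124 when qRT-PCR indicates that it dominates induced neurons. The evidence is narrow and the cause unknown.

Biology predicts miR-124 here, so measure it by qPCR regardless of its count. In the same RNA, measure two anchor miRNAs that register well on both platforms. Using their detection cycles (Cq), average the estimates from normalised anchor counts × 2^(anchor Cq − miR-124 Cq). Replace the failed reading and recompute all shares before judging the reporter.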